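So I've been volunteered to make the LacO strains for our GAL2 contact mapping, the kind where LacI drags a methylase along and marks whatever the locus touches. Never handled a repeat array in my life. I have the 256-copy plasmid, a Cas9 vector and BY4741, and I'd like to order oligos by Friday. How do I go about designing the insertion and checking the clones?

I'd use Cas9 to insert a small landing site, then integrate the array plasmid there by selection. The array is about 10 kb and won't survive PCR intact. Check the plasmid's marker first: BY4741 suits URA3, LEU2 or HIS3, but is already Trp+. Also, S288C derivatives have a reputation for impaired GAL2 function, so confirm that yours suits the experiment.

1. Choose an intergenic site, avoiding promoters, terminators, origins and repeats. Active GAL2 associates with nuclear pores, and an array within about 3 kb of a pore attachment site can detect several-fold fewer distant contacts, probably because anchored chromatin moves less. For broad discovery, go about 7 to 9 kb from GAL2, checking both directions in published tracks that no peak of the pore protein Mlp1 lies closer. That spacing is only a starting point, so if you can, compare a second site at 2 to 3 kb, which should favour the closest partners.

2. Pick two guides whose targets the insertion will destroy. Design donor primers with 50 base genomic tails to amplify about 500 bp of the array plasmid's backbone, centred on a site that cuts that plasmid once.

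3. Order those oligos by Friday, plus primers flanking the insertion and backbone primers for both final junctions.

4. Grow the array plasmid in Stbl2 or a similar strain at 30 °C. Digest several minipreps from small colonies and keep one with a full-length array.

5. Insert and sequence the landing site, then lose the Cas9 vector, which may share backbone sequence. Transform with about 1 µg of linearised array plasmid using lithium acetate.

6. Screen 12 to 24 colonies by PCR at both junctions. Size the array in positives by Southern blot or long reads, since junction PCR misses contractions and tandem integrations.

7. Freeze three independent clones immediately, and compare their growth and GAL2 induction with the parent's.

If you're comfortable cloning into the array plasmid, you can skip Cas9 by adding 500 to 800 bp of the target region and linearising within it. That saves a yeast transformation, but gives the repeats another chance to shrink in bacteria.

Add the LacI-methylase last and keep it uninduced, since bound LacI can destabilise the array. Make a matching no-array strain as your background control. Avoid driving the fusion with galactose if you want to map GAL2 both off and on.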